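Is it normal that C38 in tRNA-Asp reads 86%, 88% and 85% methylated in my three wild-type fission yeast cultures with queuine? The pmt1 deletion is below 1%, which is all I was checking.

Yes, that's normal. Queuine is incorporated as queuosine at position 34 of tRNA-Asp, which strongly stimulates Pmt1 to methylate C38, so high methylation is what you expect in supplemented wild-type cells. A spread of three percentage points across cultures is good agreement, and there's no need to chase 100%.

The deletion reading below 1% confirms that the signal depends on Pmt1 and that bisulfite conversion works well at that position. You can report the wild type as about 86%, with the three individual values and read depths, and carry on.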